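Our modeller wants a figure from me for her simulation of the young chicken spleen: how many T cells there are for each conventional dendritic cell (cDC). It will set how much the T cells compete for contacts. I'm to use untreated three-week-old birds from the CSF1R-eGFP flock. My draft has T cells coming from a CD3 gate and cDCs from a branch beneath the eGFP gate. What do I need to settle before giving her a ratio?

The denominator needs fixing. Some splenic cDCs in these birds are too faint to pass an eGFP gate, and I can expect to drop about a fifth. Dividing by four fifths of the true count would inflate her ratio by about a quarter. That figure is too rough to use as a correction, so I need each bird's full count. I'll move the cDC gate directly under live singlets, define it as FLT3-high XCR1-positive, and keep eGFP as a description only. She gets T cells divided by that total, bird by bird.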